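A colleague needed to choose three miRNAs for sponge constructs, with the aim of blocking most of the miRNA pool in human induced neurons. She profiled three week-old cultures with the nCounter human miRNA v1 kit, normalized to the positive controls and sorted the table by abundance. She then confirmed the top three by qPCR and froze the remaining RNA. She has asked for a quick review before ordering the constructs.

Hold the order until miR-124 has been measured by qPCR. It is expected in neurons, and the v1 kit can miss it even when qPCR indicates that it dominates. Confirming the top three cannot expose a miRNA that never registered, so the sponges could leave the largest part of the pool untouched.

Check the unfiltered counts for all expected neuronal miRNAs. Using the frozen RNA, assay those near background alongside at least two anchors, meaning miRNAs measured well on both platforms. If miR-124 is plentiful by qPCR but missing from the counts, calculate for each culture and anchor:

Estimated miR-124 counts = anchor counts × 2^(anchor Cq − miR-124 Cq).

Average the estimates, replace the failed reading, label it as qPCR-derived, and recompute every share and rank. Choose the sponges from that table, checking that each anchor alone gives the same choice.

The conversion assumes similar reverse-transcription efficiencies, near-doubling per cycle and representative anchor probes. Evidence for this gap in the kit is limited, but running synthetic miR-124 on the panel would test it directly.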